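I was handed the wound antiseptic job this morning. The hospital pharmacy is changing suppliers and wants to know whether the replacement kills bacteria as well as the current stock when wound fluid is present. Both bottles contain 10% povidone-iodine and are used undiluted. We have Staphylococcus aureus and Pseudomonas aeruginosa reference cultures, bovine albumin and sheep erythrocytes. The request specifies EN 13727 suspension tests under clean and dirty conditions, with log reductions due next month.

The active ingredient in both bottles is 10% povidone-iodine, and that settles my choice of load.

With dilute hypochlorite or hypochlorous acid, I would distrust the standard loads. Protein fragments in exudate probably consume the small supply of chlorine more readily than folded albumin does, so the clean load flatters such rinses, while the load with erythrocytes can suppress them too much. That is when I would suspend the inoculum in peptone broth and keep albumin low. Full-strength povidone-iodine is not appreciably sensitive to the choice among these loads, so I will run the job as requested.

1. I will suspend each organism in standard diluent and count the inoculum.
2. I will prepare 0.3% albumin as the clean stock, and 3% albumin with 3% erythrocytes as the dirty stock.
3. I will confirm that the neutralizer stops both products, and that neither it nor the test conditions harm the bacteria. Iodine carried over would keep killing after the intended contact time.
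4. I will mix 1 mL of suspension with 1 mL of load, wait two minutes and add 8 mL of antiseptic. Control tubes get water instead.
5. I will neutralize aliquots after 1, 5 and 15 minutes, then dilute, plate, incubate and count.
6. I will subtract log10 survivors per mL from the log10 starting count per mL of test mixture, remembering the tenfold dilution of the inoculum.
7. I will repeat on separate days, always with both suppliers' bottles side by side.

If plates are blank, I will give the reduction as a lower bound set by the detection limit. Two products that reach that limit can both meet the requirement, although I cannot rank them. The pharmacy will get the usual table by product, organism, load and time, and I can start the cultures this afternoon.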